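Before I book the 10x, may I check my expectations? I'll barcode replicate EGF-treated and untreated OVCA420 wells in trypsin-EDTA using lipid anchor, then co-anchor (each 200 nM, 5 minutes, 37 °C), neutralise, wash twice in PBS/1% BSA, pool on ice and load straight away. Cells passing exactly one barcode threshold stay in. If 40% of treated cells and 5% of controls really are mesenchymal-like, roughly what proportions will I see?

Let's follow a cell and its barcode from well to count. First, the cell must detach. Epithelial cells can cling or clump more than mesenchymal-like ones, so leaving many behind would inflate our fraction. About ten minutes in warm trypsin should release nearly all of them, which a glance at the wells will confirm, and is too brief to rewrite the EMT programme.

Next, the barcode enters the membrane. Trypsin cannot digest its lipid or DNA, and labelling needs no particular surface protein, so both states should label adequately. Unbound barcode leaves with the BSA washes.

Could it move after pooling? The co-anchor stabilises it, cold slows transfer, BSA mops up strays, and we load immediately. To be misassigned, a cell must fall below its own threshold and also pass another. Loss alone gives a negative and gain alone gives an apparent doublet, and we discard both. That costs cells, but shifts proportions only if it favours one state. Even a pessimistic 2% swap between equal pools gives about 39.3% and 5.7%.

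Finally, capture and sequencing should treat both states similarly. We should see roughly 40% mesenchymal-like cells in treated samples and 5% in controls, so go ahead and book.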